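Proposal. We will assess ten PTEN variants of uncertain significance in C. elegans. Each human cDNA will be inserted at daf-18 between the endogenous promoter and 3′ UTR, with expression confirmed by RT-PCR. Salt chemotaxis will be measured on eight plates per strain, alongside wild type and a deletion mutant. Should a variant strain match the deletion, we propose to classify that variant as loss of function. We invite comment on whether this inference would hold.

Review. Each strain differs from wild type in two ways: it carries a transplanted coding sequence, and that sequence carries a mutation. The inference blames the mutation alone. Yet transplantation can itself abolish function, even with transcription intact, because a message assembled from two species' parts need not be expressed like the original.

For PTEN in the proposed position, even the normal sequence gives deletion-like salt avoidance. The cause may be insufficient protein, which RT-PCR would miss. A match to the deletion would thus say nothing about the variant, and harmless alleles would be labeled damaging.

The applicants should switch to the design in which single-copy PTEN does rescue: daf-18 promoter, GFP::T2A, in-frame PTEN with stop codon, unc-54 3′ UTR, and an unexcised downstream selection cassette. Since the individual contributions are unresolved, none should be dropped. They must first show reference PTEN separating convincingly from a matched null. Variants should then be built the same way and judged against that reference strain, with PTEN-G129E as the inactive control.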